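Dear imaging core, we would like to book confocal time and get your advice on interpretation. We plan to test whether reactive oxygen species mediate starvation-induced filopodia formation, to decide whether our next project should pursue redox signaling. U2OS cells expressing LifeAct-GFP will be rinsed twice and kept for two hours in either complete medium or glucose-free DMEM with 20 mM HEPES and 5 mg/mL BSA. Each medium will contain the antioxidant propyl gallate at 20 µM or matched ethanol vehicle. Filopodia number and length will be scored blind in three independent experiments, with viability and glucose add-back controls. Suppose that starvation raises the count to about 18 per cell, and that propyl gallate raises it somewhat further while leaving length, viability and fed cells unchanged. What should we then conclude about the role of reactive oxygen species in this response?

Your interpretation rests on whether 20 µM propyl gallate actually lowers oxidants in starved cells. It scavenges radicals, but adding it does not guarantee a less oxidizing environment. Gallates can also oxidize in iron-containing media such as DMEM, producing superoxide and hydrogen peroxide. Protection can therefore give way to added stress, at a concentration that depends on how quickly the cells clear peroxide.

I would expect glucose withdrawal to lower that concentration. Glucose supplies much of the NADPH used for peroxide removal, and your starvation medium also lacks serum and possibly pyruvate, both of which can be protective. The same 20 µM could be harmless in complete medium and mildly oxidizing during starvation. If oxidants promote filopodia, that would give exactly your result. Binding to BSA may reduce the free concentration, so I cannot tell which effect would dominate.

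The unchanged fed cells consequently do not settle the matter, although they argue against the compound inducing filopodia on its own. Unchanged viability and reversal on glucose add-back would make retraction fibers from dying cells unlikely, while matched ethanol and blind scoring deal with solvent and observer effects. None of these tells me which way the redox state moved.

I also considered the straightforward reading, that the compound removes oxidants which normally restrain filopodia. That remains possible, but so does an added energy shortage, since gallates can impair the respiration on which glucose-starved cells depend. And a radical scavenger could work perfectly well while leaving peroxide signaling largely intact.

I would conclude only that propyl gallate enhances the starvation response, with the role of reactive oxygen species still unresolved. I am confident of that limit, and much less sure which mechanism would explain the increase. Before letting this decide your next project, use the booking to measure peroxide in all four conditions with a sensor such as HyPer7, in parallel cells without LifeAct-GFP, and add a starved group given cell-permeable catalase. If catalase lowers both peroxide and filopodia number, you have good reason to pursue redox signaling.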